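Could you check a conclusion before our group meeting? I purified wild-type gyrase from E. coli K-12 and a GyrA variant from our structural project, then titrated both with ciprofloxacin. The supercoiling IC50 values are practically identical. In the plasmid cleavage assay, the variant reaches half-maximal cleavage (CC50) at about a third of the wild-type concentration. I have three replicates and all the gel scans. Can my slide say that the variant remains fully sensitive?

Not yet. CC50 marks the halfway point to each enzyme's own maximum, however small that maximum is. Ciprofloxacin could inhibit your variant normally while trapping very few cleavage complexes, so both results are compatible with resistance.

Go back to the scans and express linear plasmid as a percentage of input DNA, without rescaling the curves. Confirm that enzyme and DNA concentrations matched, drug-free activities were comparable, and both titrations reached saturation. Then fit each replicate:

cleavage = baseline + A × c^h / (CC50^h + c^h)

Here c is drug concentration, h is the Hill slope, baseline is that enzyme's drug-free cleavage, and A is net maximal cleavage.

Put A(variant)/A(wild type), with its replicate uncertainty, on the slide. Say "sensitive" only if plateau and potency both hold up. A drop of around fivefold or more supports biochemical resistance and makes the low CC50 unreliable. No cutoff is validated, so call smaller losses partial responses. Any check in otherwise identical cells should allow for sensitive topoisomerase IV masking resistance.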